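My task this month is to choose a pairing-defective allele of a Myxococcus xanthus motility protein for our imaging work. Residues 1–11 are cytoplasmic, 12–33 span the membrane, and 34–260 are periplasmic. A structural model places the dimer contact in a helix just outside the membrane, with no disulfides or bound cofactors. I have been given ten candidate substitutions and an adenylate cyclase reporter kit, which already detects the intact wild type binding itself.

The choice that matters most is the construct. Mutating the intact fusions is tempting, but they could stay blue for every candidate and make me discard the allele I need. Local concentration in the membrane or bridging by host proteins might explain such masking. I'll screen the periplasmic domain on its own, inside the cytoplasm.

1. I'll clone residues 32–260 with no signal peptide. That removes essentially all of the anchor while preserving the nearby contact helix.
2. I'll attach T18 and T25 at the N-terminus and build each substitution into both partners.
3. I'll require a strong wild-type signal over empty vectors. Without one, I go directly to full-length crosslinking. This design would also be wrong if the membrane helix turned out to drive pairing.
4. I'll spot candidates and controls together on 40 µg/mL X-gal with 100 µM IPTG, overnight at 30°C.
5. I'll prepare intact fusions in parallel, for comparison and for testing membrane partners. Normal color there won't remove a candidate from my shortlist.
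6. I'll immunoblot the negatives, since a degraded fusion also gives a white spot.
7. The approach rests on qualitative evidence from one protein, so I'll check affected and unaffected candidates by crosslinking. Into cysteine-free, full-length protein I'll put one interface cysteine within about 8 Å of its counterpart, with a more distant site as a negative control. These versions must retain their original phenotypes.
8. I'll treat cells with 200 µM bismaleimidoethane for 15 minutes on ice, quench, and compare dimer bands against wild type. A fainter band could reflect either separation or a changed conformation.
9. I'll measure motility independently, because looser pairing could turn the protein on or off.

The allele I hand over should be stable, weak as a free domain, and poorly crosslinked at full length.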